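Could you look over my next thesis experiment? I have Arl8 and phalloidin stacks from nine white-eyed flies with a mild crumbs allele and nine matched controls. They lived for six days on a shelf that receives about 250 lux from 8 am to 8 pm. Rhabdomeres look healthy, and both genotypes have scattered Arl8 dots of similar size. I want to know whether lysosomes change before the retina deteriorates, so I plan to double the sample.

Arl8 patterns in these photoreceptors depend on the light the living fly received. Controls reliably form rows near the rhabdomere bases only with bright days, and the mutant's enlargement also needs light, probably to drive rhodopsin turnover. Your scattered dots suggest underexposure, which extra flies would not fix.

House new adults at 25°C on food containing carotenoids. For five days, alternate 12 hours at 2,100–2,500 lux, measured beside the vials, with 12 hours of darkness. This mild mutant tolerates ten such days. Dissect the genotypes together at 2 pm.

Look for control rows and intact mutant rhabdomeres first. Then compare spot size and intensity, each divided by the same experiment's control mean, treating retinas as replicates. Expect larger, brighter mutant spots, an increase that should vanish in siblings kept dark.

Failure at 250 lux is an inference, so leave some flies on your shelf to check it. If you add another mutant, pilot its exposure separately, because some lose rhabdomere integrity within ten days at 1,200–2,000 lux even with dark nights.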